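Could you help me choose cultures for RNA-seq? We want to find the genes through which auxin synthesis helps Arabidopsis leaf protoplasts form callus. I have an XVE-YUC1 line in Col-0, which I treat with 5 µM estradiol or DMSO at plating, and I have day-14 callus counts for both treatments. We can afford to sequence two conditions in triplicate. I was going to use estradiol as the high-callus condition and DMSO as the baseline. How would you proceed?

First establish which cultures make more callus than Col-0. XVE can leak, and a little extra YUC1 can be enough to promote callus, while strong induction can overshoot. Your DMSO baseline might already have the benefit, in which case you would be sequencing the response to excess auxin.

1. Watch a culture to find when divisions begin. Induce either at plating or just before that point, typically day 4. The later time can work better.
2. Isolate Col-0 and transgenic protoplasts together. Plate them at equal density with your usual hormones.
3. For each genotype, keep one well untreated. At each time, give separate wells 0, 0.1, 1 or 5 µM estradiol, all in 0.1% DMSO. That makes 18 wells. If cells are scarce, drop 5 µM.
4. On day 14, divide calli by protoplasts plated.
5. Run three independent isolations. Treat isolation as a block, and average any subsamples within wells.
6. Compare the line with Col-0 under every identical treatment, including untreated and DMSO, correcting for multiple tests. These comparisons tell you whether YUC1 helps. Then use comparisons within the line to choose dose and time.
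7. Measure YUC1 by RT-qPCR in Col-0, uninduced and induced cultures, and plot efficiency against expression.
8. If the uninduced line beats Col-0, check an independent line, since insertion site or protoplast quality could be responsible. Also test whether low IAA mimics the gain and the YUC inhibitor yucasin reduces callus.

Sequence the transgenic condition with the clearest gain alongside identically treated Col-0, harvested at the same time. If background expression already reaches the optimum, neither sample will need estradiol.

The evidence for 0.1 µM and day 4 is narrow, and leakage differs between lines, so let your own counts decide.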